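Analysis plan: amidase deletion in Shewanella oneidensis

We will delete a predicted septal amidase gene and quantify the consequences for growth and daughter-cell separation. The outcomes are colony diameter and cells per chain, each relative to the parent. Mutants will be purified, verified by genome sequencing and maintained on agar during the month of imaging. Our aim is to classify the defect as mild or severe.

These measurements come from cells already transferred repeatedly, and about five passages can erase much of an amidase defect without any suppressor appearing in sequence data. Evidence is limited to one species, so we will check ours.

We will freeze and score independent mutants at isolation, then passage them and the parent five times, or more to match working cultures. Early and late stocks will be compared together after minimal regrowth, including their longest chains. If defects diminish, we will report both with passage numbers and classify severity from the earliest.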